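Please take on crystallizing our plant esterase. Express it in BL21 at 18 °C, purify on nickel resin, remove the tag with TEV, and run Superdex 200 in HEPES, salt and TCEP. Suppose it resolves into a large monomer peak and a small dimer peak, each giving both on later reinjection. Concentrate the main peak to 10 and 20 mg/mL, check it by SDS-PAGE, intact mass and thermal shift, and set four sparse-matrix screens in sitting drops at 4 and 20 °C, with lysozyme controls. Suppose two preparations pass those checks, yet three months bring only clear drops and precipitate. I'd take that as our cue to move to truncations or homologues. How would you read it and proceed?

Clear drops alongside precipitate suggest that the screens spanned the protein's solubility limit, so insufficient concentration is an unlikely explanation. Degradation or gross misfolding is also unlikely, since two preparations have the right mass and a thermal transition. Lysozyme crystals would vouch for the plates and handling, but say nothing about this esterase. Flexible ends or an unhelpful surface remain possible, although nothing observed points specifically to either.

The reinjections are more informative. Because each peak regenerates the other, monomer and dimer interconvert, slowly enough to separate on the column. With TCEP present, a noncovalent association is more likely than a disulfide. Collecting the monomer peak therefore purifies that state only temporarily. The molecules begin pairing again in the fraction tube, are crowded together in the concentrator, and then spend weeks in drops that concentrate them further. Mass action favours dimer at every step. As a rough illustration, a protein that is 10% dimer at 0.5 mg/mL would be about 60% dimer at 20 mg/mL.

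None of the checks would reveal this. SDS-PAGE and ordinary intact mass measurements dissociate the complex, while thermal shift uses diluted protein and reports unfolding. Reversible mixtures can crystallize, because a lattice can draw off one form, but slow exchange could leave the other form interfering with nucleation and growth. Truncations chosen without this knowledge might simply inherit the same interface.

Can the slow exchange be put to use? It means that the column already delivers each species nearly pure for a while, and only one of them has been taken into trays. Dimer that accumulates gradually among monomers is not the same trial as a drop that starts with dimer. The two have different shapes and exposed surfaces, and abundance does not predict which packs better. These failures therefore count against the monomer pool, while leaving the construct only partly tested.

The concentration argument also suggests how to obtain enough. A stock left standing at high concentration should move towards dimer, perhaps far beyond the small peak seen during purification. The rate is unknown, so an overnight check could understate the gain. Once isolated, that dimer will begin reverting, which makes the time between elution and tray setup important.

I would keep this construct for another round. Hold the protein at about 10 mg/mL at 4 °C and inject a little daily for at least three days, until the ratio settles or aggregation begins. Then separate it again on Superdex 200, concentrate the dimer alone and set the same four screens immediately, alongside freshly separated monomer. I cannot predict that the dimer will crystallize, but it should be tried fresh before any move to truncations or homologues.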